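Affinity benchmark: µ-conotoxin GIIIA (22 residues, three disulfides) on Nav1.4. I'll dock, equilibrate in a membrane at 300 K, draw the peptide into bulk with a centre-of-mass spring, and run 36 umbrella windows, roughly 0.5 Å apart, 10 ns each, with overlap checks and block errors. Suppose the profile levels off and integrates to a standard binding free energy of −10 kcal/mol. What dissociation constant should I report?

I'll start with the scale. At 300 K, RT is 0.596 kcal/mol, so 1.4 kcal/mol changes the dissociation constant tenfold. Any artefact needs to approach that size to matter.

Could pulling leave the peptide strained? If it stayed distorted in the outer windows, the unbound state would sit too high and binding would look too strong. But three disulfides across 22 residues make a tightly braced fold, and its contacts with the vestibule are largely through flexible arginine and lysine side chains. Those should release before the core deforms, and they relax in roughly tens of picoseconds to a few nanoseconds, against 10 ns per window. A centre-of-mass spring also spreads its force over the molecule. Lasting strain of a kilocalorie or more seems unlikely, and comparing the final windows' backbone structure with the free peptide would readily confirm that.

Does the path run out too soon? Thirty-six windows span about 17.5 Å, against a screening length of roughly 8 Å in physiological salt. The peptide is strongly cationic, so a weak attractive tail may remain. However, the profile levels off, and a few tenths of a kilocalorie would shift the answer by less than twofold.

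Since −10 kcal/mol is already a standard free energy, I need no further volume correction. I get Kd = 1 M × exp(−10/0.596) = 5.2 × 10⁻⁸ M, so I would report about 50 nM at 300 K. I would propagate the block error exponentially: ±1 kcal/mol, for example, corresponds to roughly 10–280 nM.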